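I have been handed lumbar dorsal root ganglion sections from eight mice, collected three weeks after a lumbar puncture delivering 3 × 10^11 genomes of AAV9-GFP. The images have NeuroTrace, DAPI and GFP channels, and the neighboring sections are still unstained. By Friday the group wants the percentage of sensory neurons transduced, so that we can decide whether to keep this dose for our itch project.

I cannot trust NeuroTrace to find every neuron. At this dose, some of the brightest GFP cells may lack it, making transduction look lower. I will outline N stained neurons with GFP hidden, count the P positives, then search GFP for A unoutlined cells with neuronal shape and a nucleus. For each mouse I will report 100 × (P + A)/(N + A) beside 100 × P/N. This correction is unvalidated and may be small. I will also score neighboring hematoxylin and eosin sections blind for satellite cell nodules replacing neurons. If there are lesions, my percentage describes only survivors.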